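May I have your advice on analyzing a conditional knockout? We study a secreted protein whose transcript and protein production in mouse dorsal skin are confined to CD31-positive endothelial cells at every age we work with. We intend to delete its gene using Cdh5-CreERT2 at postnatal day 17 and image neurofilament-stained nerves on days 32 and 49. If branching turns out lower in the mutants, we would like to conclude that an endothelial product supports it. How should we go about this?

Your design supports that conclusion. Attribution becomes a problem with this driver when the target gene is also expressed and lost in other cells it recombines, notably the perineurium around skin nerve bundles. Your gene is expressed only in endothelium, so recombination in a sheath cell removes nothing that the cell was making. You can run a standard conditional knockout with the one driver.

1. Breed mutants and littermate controls, and give both the same tamoxifen treatment on day 17. Include Cre-positive animals with an intact gene to account for effects of Cre itself. Balance the sexes and choose group sizes in advance.

2. Confirm that the deletion works. Sort CD31-positive endothelial cells and measure the transcript with an assay directed at the floxed exon.

3. On days 32 and 49, take skin from the same region of the back. Stage the follicles so that you compare animals at matching points in the hair cycle.

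4. Stain thick sections for neurofilament and CD31. Acquire confocal stacks of equal depth with fixed settings, choosing fields by a rule set beforehand.

5. Have someone blind to genotype trace the nerves and count branch points per unit of nerve length. Average the fields within each mouse, and compare genotypes at each age with the mouse as the unit of analysis.

6. Measure vessel density in those same stacks. This will help you discuss whether the protein might act on nerves directly or through a change in the vascular bed. Either route begins in the endothelium.

If deletion is efficient and the mutants have fewer branches, report that endothelial expression of your gene is required for normal nerve branching in dorsal skin.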